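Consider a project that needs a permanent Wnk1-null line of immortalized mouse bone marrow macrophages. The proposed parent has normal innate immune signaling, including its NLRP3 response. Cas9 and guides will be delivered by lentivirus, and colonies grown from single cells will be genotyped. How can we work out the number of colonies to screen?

Most people would estimate the null fraction from editing efficiency and pick extra colonies for safety. But a cell is counted only if it also forms a colony. Expected nulls therefore equal N × q, where N is colonies screened and q is the null fraction after outgrowth.

With this parent's intact NLRP3 inflammasome, q is effectively zero, so increasing N doesn't help. Without NLRP3, ASC or caspase-1, q is about 0.2, and 25 colonies give about five nulls. Choose such a parent and screen 18–36. If you need the inflammasome, use Cre in floxed cells and assay promptly without cloning.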